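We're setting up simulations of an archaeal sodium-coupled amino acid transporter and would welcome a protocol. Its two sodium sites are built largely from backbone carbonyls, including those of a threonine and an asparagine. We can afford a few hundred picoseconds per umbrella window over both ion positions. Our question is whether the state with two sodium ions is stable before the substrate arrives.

Most people would bias the two ions and look for a well. That blends whichever side-chain rotamers each window visits, and rotamers can matter even for backbone ligands. In CLC-ec1, a two-chloride minimum appears when F357 χ1 is held near −160°, but not near −70° or when left free in short windows. That finding is for CHARMM36 with E148 protonated and outside the pore, so begin by finding out whether your transporter needs the same care.

Plot the side-chain torsions of every backbone ligand, window by window. A flat trace may only mean that a side chain is stuck. The decisive step is to restart from each rotamer with the torsion free, covering the two-sodium state, your reference state, and sodium entry and exit. Run one of those starts again with different velocities.

Compare mean forces on the ions. If rotamer starts disagree more than the repeats do, sampling is incomplete. If forces and rotamer populations match, you can leave the torsion free in those particular windows. Neither finding answers your stability question.

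An ion-only map suffices if, everywhere on it, flips are frequent, your starting rotamer is strongly favored, or the rotamers give equal forces. Otherwise, make a restrained map for each rotamer and report it as conditional. The CLC-ec1 settings are a starting point: 0.5 Å spacing, 20 kcal/mol/Å² on the ions, and 500 ps per window, less the first 50 ps. Add torsional profiles at each sodium occupancy from each rotamer, every 10° at 20 kcal/mol/rad². These probe self-consistency, though they have yet to be compared with other approaches.

Finally, bias the torsion alongside both ions, converge from the different rotamers, and calculate W(ions) = −kT ln ∫ exp[−W(ions,χ)/kT] dχ. Revisit the force field and protonation states if experiment contradicts it. Base your answer about the two-sodium state on this weighted map.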